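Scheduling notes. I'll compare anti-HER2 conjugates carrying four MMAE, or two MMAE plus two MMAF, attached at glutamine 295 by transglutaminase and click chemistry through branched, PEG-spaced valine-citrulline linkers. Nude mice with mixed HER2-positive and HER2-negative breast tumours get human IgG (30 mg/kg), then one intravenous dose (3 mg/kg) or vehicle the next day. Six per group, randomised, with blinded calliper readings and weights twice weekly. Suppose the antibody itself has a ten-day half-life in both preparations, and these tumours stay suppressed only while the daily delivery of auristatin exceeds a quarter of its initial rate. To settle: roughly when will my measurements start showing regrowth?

If we follow the antibody alone, delivery reaches a quarter after two half-lives, or day 20. But that assumes the drug stays attached.

Mouse plasma contains carboxylesterase 1c, which cleaves valine-citrulline linkers, and nude mice have it too. Short linkers at glutamine 295 can be sheltered, but our branched PEG spacers hold the peptide out where the enzyme can reach it. The IgG predose won't prevent that. Even a ten-day cleavage half-life would halve our window, and exposed linkers plausibly have half-lives of roughly one to three days. Adding clearance, we reach quarter delivery at about days two to five, with both conjugates affected. Shed drug clears quickly and contributes little.

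Our callipers measure bulk, including dying cells, so shrinkage can briefly hide renewed growth. Early rebound could also look like HER2-negative escape when the antibody has simply lost its payload.

We should therefore expect measurable regrowth roughly one to two weeks after dosing, well before day 20, and possibly only a brief stall. Let's measure every two days from dosing and compare conjugated drug with total antibody in plasma during the first week. For suppression nearer three weeks, we would switch to a mouse-stable linker such as glutamate-valine-citrulline.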